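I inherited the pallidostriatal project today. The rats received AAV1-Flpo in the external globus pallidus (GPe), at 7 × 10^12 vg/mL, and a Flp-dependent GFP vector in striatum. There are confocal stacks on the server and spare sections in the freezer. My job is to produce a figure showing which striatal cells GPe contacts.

Cells turn green when Flpo arrives either across a synapse or backward along their own axons. Despite the huge striatopallidal projection, this preparation seems to favor recipients, but labs disagree, so I must check ours. Fluorescence alone cannot reveal direction, whereas location can. I will outline striosomes with mu-opioid receptor staining and calculate matrix/(matrix + striosome) from equal adjacent areas for GFP cells, separately traced GPe boutons, and cells backfilled from GPe with FluoroGold. Matching FluoroGold's even split would suggest retrograde uptake. Sharing the boutons' strong matrix bias would support transsynaptic spread.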